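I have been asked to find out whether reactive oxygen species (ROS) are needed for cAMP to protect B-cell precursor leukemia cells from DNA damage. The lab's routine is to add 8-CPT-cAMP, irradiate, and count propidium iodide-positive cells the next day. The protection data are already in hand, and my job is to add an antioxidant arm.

Most people would reach for N-acetylcysteine (NAC) and check that the cells tolerate it alone. That check would fool me. NAC and 8-CPT-cAMP together drive these cells into apoptosis without any radiation, and at 10 mM NAC I should expect to lose a third or more. It would look like lost protection, although the killing appears unrelated to scavenging.

I will use ascorbate instead, at 100 μM for an hour, then add 100 μM agonist and irradiate 45 minutes later. I need vehicle, agonist, ascorbate and the pair, each with and without radiation.

At 24 hours, I will look at the unirradiated pair first. If it kills clearly more than either component, I must change scavenger, because subtraction cannot repair the experiment. Otherwise, radiation-specific killing is 1 − (irradiated viability / matched unirradiated viability), and protection is how far the agonist lowers it.

I also need CellROX Green at two hours to show that ROS fell. If protection falls too, I will confirm with another compatible scavenger. If it persists, that argues against ROS dependence.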